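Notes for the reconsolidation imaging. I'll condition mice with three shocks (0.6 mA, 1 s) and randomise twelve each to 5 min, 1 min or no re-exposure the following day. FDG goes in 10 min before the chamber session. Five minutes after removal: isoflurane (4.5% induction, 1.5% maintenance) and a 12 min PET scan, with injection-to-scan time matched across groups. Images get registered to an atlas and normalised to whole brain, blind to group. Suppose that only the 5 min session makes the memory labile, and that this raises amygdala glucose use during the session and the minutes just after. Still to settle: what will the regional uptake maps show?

Let's draw the tracer timeline. FDG is trapped cumulatively, and our period of interest runs from about 10 to 20 minutes after injection. Roughly a quarter to a half of the signal should accumulate then, with more after intraperitoneal than intravenous dosing. A 20% metabolic rise would thus appear as roughly 5 to 10%, before some further blurring in so small a structure.

Could isoflurane disrupt the labile trace in just one group? It might affect later memory, but it cannot undo phosphorylation that has already happened. Erasing our contrast would require a large, selective reversal during the remaining, suppressed uptake, which is unlikely.

Does everything else cancel? Fixed delays would put anaesthesia at 20 minutes in one group and 16 in another, so our timing match must cover induction too. Longer chamber exposure also changes sensory and motor activity, but this would have to raise the whole-brain mean as much as the amygdala to hide the effect, and localised changes should fall short.

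We should expect modestly higher normalised amygdala uptake in the 5 min group than in either control, probably by several percent. The 1 min group may show a smaller retrieval response. Other regions may differ with exposure length, so the maps alone won't identify every difference as reconsolidation.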